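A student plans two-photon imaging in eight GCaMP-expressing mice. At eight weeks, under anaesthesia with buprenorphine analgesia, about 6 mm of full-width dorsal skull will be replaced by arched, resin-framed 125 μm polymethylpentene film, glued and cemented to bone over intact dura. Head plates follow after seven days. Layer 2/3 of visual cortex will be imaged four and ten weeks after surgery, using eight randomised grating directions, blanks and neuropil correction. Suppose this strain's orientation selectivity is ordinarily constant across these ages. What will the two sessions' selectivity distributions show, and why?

The main biological question is whether replacing this much skull leaves the cortex chronically inflamed, so that tuning changes as the tissue recovers or deteriorates. Craniotomy does provoke a glial response, but with intact dura it generally subsides over roughly two to four weeks. Polymethylpentene is quite inert, the arch limits compression, and the adhesive sits on bone. To shift the distributions, inflammation would have to disturb layer 2/3 circuitry substantially, and differently at four and ten weeks. That could happen in a mouse with an infection or dural injury, but it is unlikely across the group. The surgical anaesthetic and buprenorphine will have cleared long before imaging.

The other consideration is optical. Curved film introduces some aberration, which mixes broadly tuned neuropil into somatic signals and can lower apparent selectivity. However, the film is thin, layer 2/3 is shallow, and the same optics apply in both sessions. Dural thickening or bone regrowth could dim the later images, but would have to noticeably blur somata or bury their transients to matter much. Modest dimming largely cancels in a selectivity index, which is a ratio of responses, while your neuropil correction and blanks limit the effects of contamination and noise.

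I would expect the two distributions to overlap closely, with similar medians and no systematic shift. Both should show the usual broad spread for mouse visual cortex, with many clearly orientation-selective cells alongside weakly tuned ones. Individual neurons may gain or lose responsiveness over six weeks without changing that population picture. Selectivity is ordinarily constant at these ages, and both sessions sample largely recovered cortex through a window that should remain clear.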